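Before discarding a protein with an N-terminal helix, trim it and rerun Phobius

In some proteins that TransDecoder predicts from a de novo transcriptome, Phobius calls a transmembrane helix near the N-terminus where a signal peptide is expected. The usual approach of running Phobius once and keeping only proteins with a signal peptide silently drops these candidates. Any search for secreted proteins that relies on predicted start codons and this filter is at risk. The warning sign is a protein that resembles a secreted family but has an early helix and no signal peptide. This is known to happen among ribbon worm proteins selected for similarity to toxins.

The likely explanation is that the predicted start lies upstream of the true one. The extra residues would push a real signal peptide inward, where Phobius reads its hydrophobic core as a membrane helix. Another possibility is that some of these helices are real membrane anchors.

Before filtering, set aside the candidates that have a helix near the N-terminus and no signal peptide. In each, find the methionine closest to that helix, make it the new start and remove all the residues before it. Rerun Phobius on the trimmed sequences, and keep those that now show a signal peptide as putative secreted proteins, alongside your first-pass positives. Record which starts you changed. This is a workable procedure, though it is not known to give a more accurate list than a single pass.

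Do not assume that other organisms, or proteomes not preselected by homology, escape the problem. There the remedy needs a check: trim and rerun the affected proteins, then align a sample of those whose call changes with curated homologs. Look for homologs that are secreted and begin near the new methionine. If you find that pattern, make trimming and rerunning part of your pipeline, ahead of the signal peptide filter.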